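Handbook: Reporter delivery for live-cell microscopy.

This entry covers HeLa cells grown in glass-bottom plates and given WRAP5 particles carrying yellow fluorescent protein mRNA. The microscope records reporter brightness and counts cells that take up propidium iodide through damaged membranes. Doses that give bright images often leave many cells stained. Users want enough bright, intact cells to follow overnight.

1. Try halving the dose, because that may remove the damage without any delay.
2. If the images become too dim, make particles a month before your booking. Same-day mixing seems safest, but stored particles can injure membranes far less and still deliver well.
3. Use 3 nmol of WRAP5 per microgram of mRNA to give charge ratio 5. Add mRNA to peptide in equal volumes of 5% glucose, allow 30 minutes for assembly and sonicate for five minutes.
4. Keep the finished mixture at 4 °C, since the benefit comes from storage after mixing. Save unmixed peptide and frozen mRNA for a fresh control.
5. Confirm diameters of 50–90 nm by light scattering, because particles change with time.
6. Treat neighboring wells with aged and fresh particles for four hours before adding serum to 10%, since earlier serum suppresses expression.
7. Image at 24 hours with identical settings, and favor the aged batch if staining falls and brightness suffices. Confirm with a lactate dehydrogenase assay, because the sparse evidence rests on that readout.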